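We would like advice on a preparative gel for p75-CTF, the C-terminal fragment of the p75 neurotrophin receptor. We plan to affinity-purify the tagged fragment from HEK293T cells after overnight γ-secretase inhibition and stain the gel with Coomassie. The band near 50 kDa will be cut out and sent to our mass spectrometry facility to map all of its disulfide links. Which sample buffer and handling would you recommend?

Use ordinary reductant-free sample buffer. On Western blots of cell lysates, p75-CTF can smear without reductant, and 1% β-mercaptoethanol appears to clear that smear while retaining dimer. Your band, however, is going for disulfide mapping. Even partial reduction could break or rearrange the bonds you want to identify, and a surviving dimer band would not tell you that all of them were untouched.

1. Agree on the digestion and the amount of protein with the facility beforehand. Mention that Cys257 lies in the transmembrane segment, because hydrophobic peptides affect their choice of protease and extraction.

2. Block free thiols during lysis with the facility's preferred alkylating agent, such as N-ethylmaleimide. This limits disulfide formation and exchange during handling.

3. Purify the fragment with no β-mercaptoethanol, DTT or TCEP in the lysis, wash or elution buffers. Check the ingredients of commercial solutions too.

4. Add nonreducing SDS sample buffer and denature according to the facility's disulfide-mapping protocol.

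5. Run the preparative sample on a gel with no reduced samples, since reductant diffuses between lanes. Keep it well away from the ladder, which may contain reductant.

6. Confirm the band's identity by blotting a small portion on a separate gel. Any reduced control, prepared with 5% β-mercaptoethanol, belongs on that gel, spaced away from the unreduced portion.

7. Stain the preparative gel with a Coomassie formulation compatible with mass spectrometry, and cut the band tightly with a clean blade.

8. Tell the facility in writing to omit the reduction step of its routine in-gel digestion for the mapping sample. They can reduce a separate portion of the digest to help assign the linked peptides.

Keep the mapping material free of reductant from lysis onward, and submit the slice for a nonreducing digest.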